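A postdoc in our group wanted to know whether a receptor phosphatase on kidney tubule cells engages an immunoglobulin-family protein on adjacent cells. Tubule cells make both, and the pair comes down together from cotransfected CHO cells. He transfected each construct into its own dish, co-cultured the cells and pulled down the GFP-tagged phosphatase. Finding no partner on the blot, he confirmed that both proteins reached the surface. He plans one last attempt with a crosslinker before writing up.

The next attempt needs a different population of phosphatase cells. In the tubule, the phosphatase shares a membrane with its partner, and it may need that arrangement to capture another copy from next door. Separating the constructs would then abolish the complex. Neither good surface expression nor a crosslinker can replace an absent protein.

He should first check the CHO cells for endogenous partner, then make Myc and V5 versions of it, placing the tags on the cytoplasmic side clear of binding motifs. The V5 version must never be transfected into phosphatase cells. He needs four cultures, with comparable phosphatase and V5 expression wherever these are present.

1. Phosphatase cells with V5 cells repeat his original test.
2. Cells carrying both phosphatase and Myc partner, mixed with V5 cells, provide the crucial missing test.
3. Myc-only cells with V5 cells reveal background without bait.
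4. Phosphatase-plus-Myc cells with empty-vector cells reveal antibody cross-reactivity.

About 24 hours after transfection, he should trypsinize, mix and co-culture for 48 hours. He should also grow and lyse the two populations of culture 2 separately and pool their lysates, to measure association in the tube. He then precipitates GFP and blots inputs and precipitates for GFP, Myc and V5. Only V5 specifically reports capture from a neighbour.

For each phosphatase precipitate, he divides V5 signal by recovered phosphatase. A positive must exceed culture 4 and the pooled lysates, with culture 3 clean. Signal in culture 2 alone supports a complex between cells that needs partner beside the phosphatase. Signal in both 1 and 2 makes the added partner unnecessary. If neither is positive, he should write that association was undetected under these conditions.

Evidence for this requirement is thin, so only the test will tell whether his pair has it. A positive would establish neither direct binding nor a necessary role in the kidney.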